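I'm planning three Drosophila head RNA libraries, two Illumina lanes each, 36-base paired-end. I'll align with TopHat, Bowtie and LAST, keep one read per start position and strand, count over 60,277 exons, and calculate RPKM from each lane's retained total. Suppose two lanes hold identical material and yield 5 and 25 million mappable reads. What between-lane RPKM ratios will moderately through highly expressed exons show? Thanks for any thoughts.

RPKM cancels depth only if counts grow in proportion to it. An intrinsic, abundance-dependent lane bias could break that proportionality, but identical material normally behaves close to Poisson sampling across lanes, so this should be minor.

Keeping one read per start and strand matters much more, because positions run out. A 300-base exon offers roughly 600 slots, and n reads fill about 600 × (1 − exp(−n/600)). At a true RPKM of 10, the lanes supply 15 and 75 reads and retain about 15 and 71. At 100, they supply 150 and 750 and retain 133 and 428. At 1,000, they retain about 551 and 600. The count ratio thus falls from 4.8 to 3.2 to 1.1, while every exon is divided by the same ratio of retained totals, perhaps roughly 3.5. Uneven coverage brings saturation sooner, whichever aligner is used.

The deep-to-shallow RPKM ratios will therefore fall with expression instead of sitting at 1: roughly 1.4, 0.9 and 0.3 in these examples. The floor is the shallow retained total divided by the deep one, somewhat above 0.2. Counting without duplicate removal should restore ratios near 1. Downsampling to equal depth before deduplication would also make the lanes agree, but would still compress high expression.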